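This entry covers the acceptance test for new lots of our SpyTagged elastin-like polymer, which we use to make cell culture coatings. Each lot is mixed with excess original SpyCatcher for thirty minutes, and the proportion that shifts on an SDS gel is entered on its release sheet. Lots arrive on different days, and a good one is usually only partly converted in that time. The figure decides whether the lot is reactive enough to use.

1. Set up the gel before starting the reaction. Boiled samples may continue to couple while they wait, possibly through SpyCatcher refolding, so saving them for a weekly gel could pass a poor lot.
2. At thirty minutes, add SDS buffer, heat at 95 °C for five minutes and run immediately. Electrophoresis separates the partners and so ends their opportunity to react.
3. Load an equal amount of the unreacted lot alongside. Record 1 − U/U0, where U is the sample's unshifted polymer intensity and U0 is the reference's, to obtain the fraction consumed.
4. Validate any storage beforehand, because its effects are poorly documented. Aliquots stored for the longest intended period must match a fresh run within replicate variation. Partners denatured separately and then combined must show negligible conjugate, both fresh and stored. Adding a large excess of SpyTag peptide before boiling and freezing at −80 °C may help, but needs the same checks.
5. Mark results from unvalidated storage as upper bounds and repeat the test. Reboiling cannot remove conjugate that formed late.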